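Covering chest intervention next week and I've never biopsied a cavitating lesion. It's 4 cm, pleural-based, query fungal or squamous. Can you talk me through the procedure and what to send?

Biopsy the thickest enhancing part of the wall, since the center usually yields debris. Review a contrast CT for adjacent vessels, pseudoaneurysm and a mobile fungus ball, which you should leave alone. Check platelets, INR and anticoagulants, and have an experienced colleague available for your first.

Position the patient lesion side down if practical. Under CT, or ultrasound if the wall is clearly visible, infiltrate 1% lidocaine and pass a 19G introducer over a rib through the pleural contact, avoiding aerated lung. Take three to five 20G cores tangentially, keeping the throw within the wall. Keep the hub covered and don't fire during coughing, because air embolism is a particular risk with cavities. If the patient is stable, attach a 10 mL syringe directly to the introducer and aspirate from the wall before withdrawing.

Send two or three cores in formalin for histology, fungal and acid-fast stains, and tumor markers as needed. Send one or two fresh in a little sterile saline, plus part of the aspirate, for bacterial, fungal and mycobacterial culture and TB PCR. Put the remaining aspirate in formalin for a cell block, even if the cores look good. It is less sensitive than cores but can catch cancers they miss, though the gain in cavities is uncertain. Ask microbiology not to grind the fungal portion, which can kill Mucorales. Use airborne precautions if TB is possible.

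Rescan, observe for two to four hours and obtain a chest radiograph, keeping a drain kit handy. For significant hemoptysis, stop, turn the biopsied side down and call for help. Sudden neurological or cardiac signs need 100% oxygen and the resuscitation team. Finding fungus doesn't exclude coexisting cancer.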